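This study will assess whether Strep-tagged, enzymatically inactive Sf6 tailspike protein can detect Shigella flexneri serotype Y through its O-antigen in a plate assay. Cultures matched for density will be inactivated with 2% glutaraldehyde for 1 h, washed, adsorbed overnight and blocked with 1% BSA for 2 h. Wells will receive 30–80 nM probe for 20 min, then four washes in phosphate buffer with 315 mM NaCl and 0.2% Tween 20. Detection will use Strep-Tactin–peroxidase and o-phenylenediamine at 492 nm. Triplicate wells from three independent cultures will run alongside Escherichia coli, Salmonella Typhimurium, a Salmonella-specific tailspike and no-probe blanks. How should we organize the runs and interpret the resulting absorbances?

Absorbance at 492 nm reports peroxidase retained in the well, so the question is what holds it there besides tailspike bound to O-antigen. Strep-Tactin can recognize bacterial biotinylated protein, and residual aldehydes or sticky cell surfaces could retain either reagent. However, the biotinylated protein is cytoplasmic and largely inaccessible in fixed cells, while washing, BSA, salt and Tween suppress nonspecific attachment. To mimic detection, this background would also have to favour both Shigella and the Sf6 probe. The no-probe wells and unrelated tailspike would expose it.

A real signal could conversely be lost through fixation or washing. Glutaraldehyde reacts mainly with free amines, which the rhamnose and N-acetylglucosamine backbone of serotype Y lacks, so the receptor should survive. The inactive probe cannot cleave itself free, and its three binding sites facing densely packed chains favour retention through four washes. Substantial loss is unlikely.

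Equal culture density also does not guarantee equal coating, so a negative well might simply hold few cells. Modest coating differences would alter amplitude without producing a probe-specific pattern, and a strong signal from the Salmonella tailspike on Typhimurium confirms that those cells remained attached.

Each independent culture is best run with all organisms, both probes and each organism's no-probe blanks on one plate, using matched probe concentrations and a fixed development time within the reader's linear range. Subtract the corresponding blank, average the triplicates and treat the cultures as three replicates. The expected result is a clear Sf6 signal on serotype Y, near-background readings on E. coli and Typhimurium, and a Salmonella tailspike signal only on Typhimurium. A flat response across 30–80 nM may simply reflect saturation. Without recognition, Sf6 wells on Shigella would resemble the unrelated-probe wells. The reciprocal pattern supports O-antigen-mediated detection of serotype Y, although exclusivity among Shigella serotypes would require a wider panel.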